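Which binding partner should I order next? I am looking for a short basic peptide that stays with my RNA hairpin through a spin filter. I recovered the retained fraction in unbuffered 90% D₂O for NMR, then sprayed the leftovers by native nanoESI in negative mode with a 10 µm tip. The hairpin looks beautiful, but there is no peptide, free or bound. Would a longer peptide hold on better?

Hold the order, because your peptide may be there. In negative mode, D₂O can wipe out peptide peaks while RNA stays bright, probably because sodium adducts divide the signal.

Prepare the same fraction in H₂O, matching concentration and tip size, and record both samples in both polarities, with repeats. A peptide loss that occurs in D₂O and mainly in negative mode implicates the solvent. Tips near 1 µm, ammonium acetate or in-source activation give partial recovery, although activation may break your complex. Evidence in mixtures is thin, so confirm retention by quantitative NMR before redesigning anything.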